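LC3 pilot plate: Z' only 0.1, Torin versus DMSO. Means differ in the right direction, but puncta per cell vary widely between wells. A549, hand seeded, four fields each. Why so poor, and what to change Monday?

The likeliest cause is uneven seeding combined with too few fields, since basal autophagy varies with density. Plot puncta against cell count and plate position, and inspect outlier wells for bad focus or segmentation.

On Monday, remix the suspension often, rest the plate for 20 to 30 minutes at room temperature after seeding, skip the outer wells, and aim for 60 to 70% confluence at treatment. Image at least nine fields and 500 cells per well, with 12 or more wells per control and identical medium changes.

Your window may also be small, because autophagosomes are cleared quickly. Compare DMSO and 250 nM Torin for three hours, each with and without 100 nM bafilomycin for the last two. Try total puncta area per cell too, as merged spots undercount.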